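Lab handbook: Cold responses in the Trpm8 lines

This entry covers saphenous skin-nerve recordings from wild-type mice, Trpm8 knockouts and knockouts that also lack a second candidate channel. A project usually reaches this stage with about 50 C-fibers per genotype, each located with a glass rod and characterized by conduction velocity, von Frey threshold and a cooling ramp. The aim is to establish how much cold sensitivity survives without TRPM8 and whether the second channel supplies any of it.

1. Search every genotype again with ice, from a 33–35°C bath with increased flow. Fifty rod-found units can miss a class as common as 6% (3/n), even a mechanosensitive one, making different genotypes look alike. Cooler baths may mask fibers that activate around 30–32°C.
2. Use filaments carrying C-fiber activity and one to five mechanical fields, which let you set the gain for small spikes.
3. Sweep a 1 cm³ cube slowly just over the corium, watching for prompt, brisk discharge. Avoid contact, which excites mechanoreceptors.
4. Isolate each spot with a ring, verify one unit, rewarm, and ramp to about 7°C in 60 seconds so responses are comparable. Probe it too, because ice finds both nociceptors and pure thermoreceptors.
5. Record positive filaments over all filaments tested. Allow at least 100 per knockout, and expect only a few hits.
6. Reserve the rod sample for percentage responding, since ice selects vigorous fibers. Use one baseline for both samples and plot them separately.
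7. Claim depletion only after comparable effort. Such small counts are merely suggestive, so check channel dependence pharmacologically.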